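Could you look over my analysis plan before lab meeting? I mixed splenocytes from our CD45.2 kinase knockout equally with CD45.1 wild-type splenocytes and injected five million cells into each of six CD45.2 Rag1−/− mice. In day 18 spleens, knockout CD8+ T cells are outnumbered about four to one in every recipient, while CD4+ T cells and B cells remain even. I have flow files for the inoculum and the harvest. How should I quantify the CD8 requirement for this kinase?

Reporting a fourfold defect would credit the kinase with a gap that can appear without any mutation. In these hosts, wild-type CD45.1 CD8+ cells can finish two- to tenfold ahead of wild-type CD45.2 cells while CD4+ and B cells stay even. The bias is reproducible, so agreement among your mice cannot exclude it.

Repeat the transfer with a second group receiving CD45.2 wild-type littermate cells against the same CD45.1 preparation. Match hosts, sex, dose and harvest day. For each mouse and lineage, calculate L = log2(harvest ratio/input ratio), with both ratios written as CD45.2/CD45.1. The kinase effect is mean knockout L minus mean control L. Give its confidence interval, treating experiment as a block.

You need your own control because the bias varies and the evidence for it comes from one laboratory. If a difference remains, swap the markers and check that it follows genotype.

For lab meeting, say that the CD8 skew is confounded with congenic background and that the other lineages show no detectable effect in this assay.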